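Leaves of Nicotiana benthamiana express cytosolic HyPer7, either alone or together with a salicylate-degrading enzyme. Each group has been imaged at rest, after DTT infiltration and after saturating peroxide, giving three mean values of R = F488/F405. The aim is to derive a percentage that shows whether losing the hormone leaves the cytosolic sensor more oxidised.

Accept DTT as a floor only where it lowers R against mock. Oxidation raises R from Rmin towards Rmax, giving the index 100 × (R − Rmin)/(Rmax − Rmin). DTT yields Rmin + d, where d reflects remaining or provoked oxidation. Substituting gives 100 × (R − Rmin − d)/(Rmax − Rmin − d), which falls as d grows. Limited evidence shows that salicylate depletion can make d large enough to turn this negative, so separate DTT floors can manufacture differences. Where DTT fails, use cytosolic ascorbate peroxidase alone, verified against an enzyme-free control, or labelled wild-type endpoints if maxima agree.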